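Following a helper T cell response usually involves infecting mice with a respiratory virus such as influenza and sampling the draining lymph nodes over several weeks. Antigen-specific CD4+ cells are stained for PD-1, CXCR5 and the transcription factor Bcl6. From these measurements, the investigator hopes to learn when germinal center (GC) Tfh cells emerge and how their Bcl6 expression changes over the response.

A fixed gate can hold different developmental stages on different days. In influenza, PD-1^hi CXCR5^hi cells are plentiful by the end of the first week, whereas GCs form afterward and peak at about two weeks. The early occupants express roughly as much Bcl6 as intermediate PD-1+ CXCR5+ cells. Although one might expect expression to fade after priming, it rises markedly within the gate, because maximal expression depends on later interactions with B cells. Labeling every Bcl6-positive occupant GC-Tfh therefore places their emergence too soon.

Begin by documenting GCs at each harvest, using GC B cell numbers and GL7+ IgD-negative zones in tissue. Next, separate responding CD44^hi cells into CXCR5-negative, intermediate and high populations with unchanging boundaries. Record mean Bcl6 fluorescence, subtract the naive value, and divide the high result by the intermediate result. Present the raw readings alongside. A quotient near 1 indicates the early stage. A much larger one, together with GCs, justifies the name GC-Tfh, and the frequency of these cells should track GC B cells.

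This sequence describes populations and does not establish the fate of individual cells. Agreement among laboratories is also incomplete, so confirm it against GC kinetics in your own system.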